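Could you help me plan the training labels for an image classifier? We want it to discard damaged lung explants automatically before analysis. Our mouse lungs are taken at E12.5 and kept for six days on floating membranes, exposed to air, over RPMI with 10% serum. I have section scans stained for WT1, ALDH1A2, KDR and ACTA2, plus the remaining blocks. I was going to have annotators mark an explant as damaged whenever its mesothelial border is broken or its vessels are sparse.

Those labels could teach the classifier to throw away healthy cultures. By day six, undamaged explants may have no faithful WT1 or ALDH1A2 border on any side, and KDR can misrepresent vessels that are still there. The evidence is only qualitative and rather sparse, so check your material before annotating.

1. Recut several independent, untreated day-six blocks. Stain them in one batch with uncultured E14.5 lung to distinguish a culture effect from a failed stain.
2. Test your existing panel plus EMCN, TAGLN and POSTN. Those three and ACTA2 are the likeliest to match their embryonic patterns. Keep only channels that label the right structures consistently.
3. Unless your controls validate the mesothelial markers, label that layer "not assessable" and withhold both channels from the model. Use EMCN in place of KDR if it passes.
4. Tell annotators that a broken, absent or displaced WT1 or ALDH1A2 border never justifies a damage label by itself.
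5. Mix coded controls into a pilot annotation round. If they get flagged, rewrite the rules before training.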